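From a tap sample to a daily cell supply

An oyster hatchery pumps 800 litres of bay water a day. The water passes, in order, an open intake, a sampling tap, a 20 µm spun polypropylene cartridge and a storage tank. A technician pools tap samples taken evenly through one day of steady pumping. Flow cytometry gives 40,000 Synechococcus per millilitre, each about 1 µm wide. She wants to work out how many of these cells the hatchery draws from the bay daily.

A measured concentration equals the intake concentration C multiplied by T, the fraction passing any filters before the sampling point. Daily intake is therefore (measured concentration / T) × daily volume.

When water is sampled after a fibrous cartridge, T must be measured, because even a 20 µm grade can trap a third or more of these cells. Here the tap comes before the cartridge, so T = 1 and the ordinary multiplication holds.

The hatchery draws 40,000 cells/mL × 800,000 mL = 3.2 × 10¹⁰ cells daily, with no filter correction needed.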